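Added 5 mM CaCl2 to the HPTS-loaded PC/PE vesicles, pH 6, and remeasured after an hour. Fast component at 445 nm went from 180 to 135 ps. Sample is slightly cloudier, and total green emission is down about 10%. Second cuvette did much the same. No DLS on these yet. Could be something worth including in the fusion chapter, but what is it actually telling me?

Most likely the vesicles have aggregated a little and some dye has leaked or moved off the membrane. Your starting 180 ps is plausible for trapped HPTS, which can be about twice as slow as free dye in PC vesicles, probably through membrane contact. It isn't evidence of fusion yet, and calcium rarely fuses PC/PE without anionic lipid. I'd consider three causes for the faster decay:

1. Dye has leaked. Free HPTS decays in about 90 ps, so a mixture could fit as 135 ps. Spin-filter a sample and measure the filtrate, then remeasure vesicles repurified in the same calcium buffer. A return to 180 ps points to leakage.
2. Scattered excitation light is shortening the fitted component, with turbidity also explaining the weaker green signal. Measure empty vesicles plus calcium, and add a good long-pass filter. If 180 ps returns, it was scatter.
3. Calcium has changed the dye's environment, through screening, altered membrane binding or osmotic shrinkage. Pursue this if the shift survives both checks, starting with an osmotically matched NaCl control, about 7.5 mM, and anisotropy to test binding.

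Try the optical filter first, since it takes minutes, and include an untreated sample aged for the same hour. Then run DLS before calcium, after it, and after 10 mM EDTA, holding the pH steady because chelation releases protons. A size increase that reverses means aggregation.

If the increase persists, do a lipid-mixing assay with NBD/rhodamine and a contents-mixing assay before calling it fusion. Otherwise, this belongs in the chapter as a control.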